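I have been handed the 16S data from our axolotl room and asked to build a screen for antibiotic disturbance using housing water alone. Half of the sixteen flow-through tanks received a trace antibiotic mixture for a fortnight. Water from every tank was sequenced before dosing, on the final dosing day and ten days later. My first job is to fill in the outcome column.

Marking both later dates positive could teach my screen that ordinary water is disturbed. Fish-tank water can lose its shift within a week of washout, even while skin stays altered. That evidence is thin, so I must check it for axolotls. Within each date, using training tanks, I will run PERMANOVA on equal-depth Bray–Curtis distances and compare treated-to-control distances with those among controls and at baseline. Only sets showing excess divergence become positives. Control-like sets get “no detectable disturbance”, ambiguous ones stay out, and dosing history gets its own column.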